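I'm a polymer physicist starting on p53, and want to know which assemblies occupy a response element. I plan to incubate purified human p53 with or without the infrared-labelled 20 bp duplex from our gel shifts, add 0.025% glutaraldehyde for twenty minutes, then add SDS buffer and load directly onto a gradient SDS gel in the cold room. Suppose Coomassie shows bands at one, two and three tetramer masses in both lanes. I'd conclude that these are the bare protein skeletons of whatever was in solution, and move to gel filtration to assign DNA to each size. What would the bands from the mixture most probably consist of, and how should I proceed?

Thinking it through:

A p53 tetramer is about 175 kDa and a 20 bp duplex about 13 kDa. One bound duplex therefore adds only around 7%, easily hidden within a broad crosslinked band. Coomassie reports protein, so matching patterns cannot establish that DNA is absent.

The case for bare protein is that glutaraldehyde reacts mainly with lysines and poorly with duplex DNA, while SDS normally destroys noncovalent binding. But 0.025% glutaraldehyde is about 2.5 mM, a large excess over the lysines in micromolar p53. Treatment sufficient to join essentially all four subunits probably also makes many links within and between the DNA-binding domains. These could fix the protein around its response element and resist the unfolding needed to release it, without any covalent bond to DNA.

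A short rod could still slide out, so retention is a question of rates. The sample is never heated, is loaded directly and runs cold, far below the duplex's melting temperature. Those conditions favour preserved contacts and slow escape. The bands from the mixture thus probably include crosslinked p53 still carrying DNA, alongside empty protein, although the retained fraction is uncertain.

The larger species appear without DNA too, so they need not be assemblies built on the element. A 20 bp site accommodates one tetramer, and additional tetramers would most likely attach through protein contacts. Gel filtration would separate these poorly, since going from two tetramers to three increases a compact particle's radius by only about 15%.

The next step should be to scan the same SDS gel for the infrared label before fixing or staining, because Coomassie itself fluoresces in the near infrared. Include a matched labelled duplex with a scrambled site to distinguish recognition from incidental trapping. Sequence-dependent signal would directly identify the sizes carrying the element, probably making gel filtration unnecessary, though a dark band could have lost its DNA.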